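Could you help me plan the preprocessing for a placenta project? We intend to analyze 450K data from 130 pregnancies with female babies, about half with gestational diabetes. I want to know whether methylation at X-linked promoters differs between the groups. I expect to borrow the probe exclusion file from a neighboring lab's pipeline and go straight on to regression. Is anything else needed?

A published list of polymorphic probes can screen the autosomes and still miss the X entirely. The Chen 2013 list does exactly that on the 450K. If your borrowed file relies on it, genetic variants could distort your promoter measurements however many probes it removes overall.

Ask your neighbors which polymorphic list went into the file and which SNP reference it uses. Match that list to the manifest by probe ID and tally the entries on each chromosome. Keep the cross-reactive entries out of this tally, because their thousand or so X probes would hide a gap.

With a recent annotation and a minor allele frequency above 1%, you should see around 150–180 X probes. The number alone is not enough, since the older Price 2013 list gets there by including variants of any frequency.

Keep the borrowed list if its reference is recent and its tally is close to that range. If it is old, or has a few dozen X entries at most, add Zhou 2017 and tally again before running your regressions.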